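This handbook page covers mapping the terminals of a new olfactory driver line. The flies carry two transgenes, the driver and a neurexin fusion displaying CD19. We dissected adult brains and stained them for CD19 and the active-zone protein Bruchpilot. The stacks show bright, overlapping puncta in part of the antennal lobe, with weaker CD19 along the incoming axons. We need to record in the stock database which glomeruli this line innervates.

The usual approach is to trust overlap with Bruchpilot, and its flaw appears when that overlap is taken to guarantee specific synthetic Notch tracing. Residual neurexin-linked ligand probably activates receptors at nonsynaptic contacts, labeling projection neurons of other glomeruli. For tracing, you would start with synaptobrevin or syndecan fusions and test them against known non-partners. Experience varies among labs, so that check belongs in any later tracing project.

These flies carry neither receptor nor reporter. CD19 is simply a stainable tag on the expressing neurons, with no way to switch on a label in their neighbors. Map the terminals normally.

1. Outline glomeruli in the Bruchpilot channel and match them to an atlas, so that the tag does not bias the boundaries.
2. Score glomeruli containing CD19-positive terminal arbors, because passing axons alone do not establish innervation.
3. Compare with driverless brains, which reveal antibody background and leaky expression.
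4. Repeat across animals and enter the consistently innervated glomeruli in the database, since driver expression can vary.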